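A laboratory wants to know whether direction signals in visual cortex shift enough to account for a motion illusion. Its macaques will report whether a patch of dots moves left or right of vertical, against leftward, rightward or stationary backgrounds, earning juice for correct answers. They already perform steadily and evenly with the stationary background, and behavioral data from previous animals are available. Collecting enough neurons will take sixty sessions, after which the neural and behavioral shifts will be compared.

Every choice combines a percept with a criterion, and reward trains the criterion. The neural comparison is meaningful only if that training leaves the behavioral shift intact.

Let direction x in context c produce the percept x − P_c plus Gaussian noise of standard deviation S_c. The animal answers "right" when this exceeds its criterion D. Allowing a lapse rate λ gives

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c),

with Φ the cumulative normal.

If the rewarded answer switches at x = B_c, the best criterion for balanced stimuli is B_c − P_c. Physical scoring sets B_c = 0, favoring a context-specific criterion of −P_c, which cancels the measured illusion. Neurons would then seem to shift more than perception. Paying ambiguous trials randomly, always or never leaves the remaining errors lopsided, so compensation still pays. The incentive vanishes when B_c = P_c, which leads to these steps.

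1. One curve reveals only P_c + D. Therefore interleave stationary trials, fix their P_c at zero, and fit all contexts with one D.
2. Early estimates are noisy. Use Gaussian priors for each P_c from previous animals, a zero-centered Gaussian for D, and gamma priors for S_c.
3. Start boundaries at the prior means. Once every condition has appeared, update after each trial.
4. Reward "right" above the posterior mean of P_c and "left" below, centering stimuli there. Omitting D keeps side preferences costly.
5. Refit priors hierarchically between sessions, regressing on settings such as eccentricity and including daily variation in their widths.
6. Compare each session's neural shift with its final P_c.

This assumes unbiased neutral perception, a shared D, and estimation that outpaces criterion learning. Previously learned compensation would pass for perception. Evidence in animals is thin, so first verify recovery of known shifts in simulated learners, then watch for shrinkage across sessions.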